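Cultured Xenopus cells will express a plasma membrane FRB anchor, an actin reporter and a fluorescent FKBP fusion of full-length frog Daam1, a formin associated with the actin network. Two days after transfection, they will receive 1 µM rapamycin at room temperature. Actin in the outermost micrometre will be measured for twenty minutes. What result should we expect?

The draft equates providing a destination with reaching it. Transport also depends on the cargo and the state of the cell, and whatever stops short cannot do its job. In leaf cells kept dark, a protein meant for the chloroplast's internal membranes can linger in the surrounding fluid, probably for want of a light-driven proton gradient.

Here rapamycin can capture only what diffuses to the anchor. Full-length DAAM1 can remain largely unrecruited after an hour, apparently because actin restrains it. We should therefore suspect that edge actin will change little in these frog cells, inviting a false verdict of autoinhibition. A restrained formin has to be let off actin before it can be tested, so amend the draft, retuning doses and times as necessary.

1. Pilot rapamycin alone with free FKBP in another colour. Keep the draft if both move, and check drug and anchor if neither does.
2. If only free FKBP moves, give 1 µM rapamycin plus 500 nM latrunculin A for about 15–20 minutes, watching for actin foci and recruitment.
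3. Wash three times within three minutes, keeping rapamycin and omitting latrunculin.
4. Image actin regrowth without delay.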